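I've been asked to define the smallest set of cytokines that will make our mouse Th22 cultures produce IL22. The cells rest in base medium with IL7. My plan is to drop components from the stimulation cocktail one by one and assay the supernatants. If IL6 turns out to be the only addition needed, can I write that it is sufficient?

A cytokine can induce nothing alone and still strengthen the response to another. IL7 does this to IL6-induced IL22 in mouse EL4 T cells. I can't assume that Th22 cells do the same, but a blank base-medium well wouldn't rule it out, and subtracting that well wouldn't correct for it. So IL7 belongs on my list of things to drop.

I'll split washed cells among vehicle, our usual IL7 dose, 10 ng/ml IL6 and the pair, with a known IL22 inducer in both backgrounds. At 24 and 48 hours I'll need viable counts and a calibrated ELISA to get IL22 per living cell. The comparison that matters is (IL6 − vehicle) against (pair − IL7).

If healthy cells respond equally either way, I can call IL6 sufficient at that dose. If they respond without IL7 but more strongly with it, I'll report both values and list IL7 as an enhancer. If they fare badly without it, I'll keep it in the minimal recipe and describe the IL6 response as conditional on IL7.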